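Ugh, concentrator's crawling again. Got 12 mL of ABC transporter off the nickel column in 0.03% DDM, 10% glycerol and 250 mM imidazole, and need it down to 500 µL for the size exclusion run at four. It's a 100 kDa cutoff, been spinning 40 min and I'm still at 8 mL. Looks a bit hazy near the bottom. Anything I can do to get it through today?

Stop the spin for now. The haze is probably protein aggregating where it concentrates at the bottom, fouling the membrane.

1. Mix gently, transfer the sample out, and clear it at about 20,000 g for 10 minutes at 4 °C. Check the supernatant's A280 against elution buffer. If most protein remains, carry on. If the haze vanishes on mixing, it was probably just local overconcentration.

2. Split it between two or three fresh 100 kDa units rinsed with DDM buffer. Spin at about 3,000 g, within their rating, mixing every 5 minutes. Glycerol and retained micelles will still slow things somewhat.

3. If haze returns, suspect the imidazole. Exchange into size exclusion buffer containing DDM on PD-10 columns, 2.5 mL each. Dilution also works, but costs time and accumulates detergent.

4. Stop short of 500 µL if it struggles. Reach 1 to 1.5 mL and do two or three injections on a 24 mL column, or load up to 5 mL on a 120 mL column if you have one.

Equilibrate the column now, and clear the sample again before injecting. If four becomes impossible, desalt and leave it dilute on ice overnight. Next time, pool only the peak nickel fractions.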